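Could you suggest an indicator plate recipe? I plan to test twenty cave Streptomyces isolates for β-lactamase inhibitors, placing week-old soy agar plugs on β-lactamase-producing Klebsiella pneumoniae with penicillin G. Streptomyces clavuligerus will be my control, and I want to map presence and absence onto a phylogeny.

Scoring absence makes your detection threshold crucial, because recipes built around strong responders leave weak ones silent. In mouse brain labelling, a dose of activating vector that lights up hippocampal neurons can leave infected cerebellar neurons dark.

Penicillin is your activating dose. With too little, partly inhibited enzyme probably still saves the lawn, and your tree would show losses that never occurred.

The usual 6 µg/mL can miss weak producers detectable at 60, even when S. clavuligerus gives huge zones. Test everything at 0, 6 and 60 µg/mL, adding 0, 10 or 100 µL of 60 mg/mL stock per 100 mL of agar. Make sure that the lawn is confluent at 60. Count penicillin-dependent zones at either dose as candidates, and label isolates without any zones "not detected".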